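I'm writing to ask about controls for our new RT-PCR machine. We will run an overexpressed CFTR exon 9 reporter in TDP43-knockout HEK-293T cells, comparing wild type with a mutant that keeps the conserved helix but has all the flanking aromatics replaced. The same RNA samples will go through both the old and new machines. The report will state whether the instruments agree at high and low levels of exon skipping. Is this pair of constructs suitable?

Yes, use that pair. The all-aromatic mutant causes trouble when someone treats its poor splicing as evidence that TDP43 needs droplets. Its substitutions also remove two tryptophans that contribute to reporter splicing separately from droplet formation, so the defect cannot be assigned to condensation.

Your report concerns agreement between two instruments reading the same RNA. The mutant only has to supply a sample with little skipping, and on this reporter in these cells it impairs skipping almost as much as a C-terminal deletion. Whatever the molecular reason, both machines receive the same mixture of transcripts. The phenylalanine-only mutant used for condensation questions would serve you less well, because it splices nearly like wild type.

Transfect the two constructs with the reporter, extract the RNA and divide each preparation between the machines. Calculate the skipped product as a fraction of total product, then compare the paired readings against your usual acceptance limits. Go ahead with wild type as the high-skipping sample and the all-aromatic mutant as the low one.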